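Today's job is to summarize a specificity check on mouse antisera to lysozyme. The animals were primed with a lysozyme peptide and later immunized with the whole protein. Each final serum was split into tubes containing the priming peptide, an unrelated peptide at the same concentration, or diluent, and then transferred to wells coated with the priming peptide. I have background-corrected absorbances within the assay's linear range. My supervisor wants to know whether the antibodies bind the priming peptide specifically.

An unrelated peptide injected as a prime can lower an animal's later antibody response, which is why claims that priming raised a titer need adjuvant-only mice. Here, though, the unrelated peptide first met the serum in a tube. It cannot have affected what the mice made, so I can analyze the competition as usual.

For each serum and competitor, I'll calculate percent inhibition as 100 × (1 − signal with peptide/signal with diluent), then compare the competitors in a paired analysis. Strong inhibition by the priming peptide alone supports specific binding.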